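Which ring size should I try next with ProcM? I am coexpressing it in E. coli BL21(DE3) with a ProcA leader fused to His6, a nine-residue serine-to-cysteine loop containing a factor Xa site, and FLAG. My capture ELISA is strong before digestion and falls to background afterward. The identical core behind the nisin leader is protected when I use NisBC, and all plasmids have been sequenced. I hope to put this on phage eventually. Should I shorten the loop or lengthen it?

Keep the loop for now and replace FLAG with HA. The enzyme sees your tags as part of its substrate, and FLAG places a highly charged, acidic stretch right beside the ring. NisBC can cope with that where ProcM gives no cyclized product. Neither the correct leader nor ProcM's reputation for accepting diverse cores guarantees that it will accept a tag. The more neutral HA can restore cyclization, whereas a series of loop sizes all carrying FLAG could fail for one shared reason.

Here is the order I would work in.

1. Scan the whole region after the leader, linkers included, for other charge clusters near the loop. Do this each time you switch synthetase.
2. Express the His6/HA construct next to your current one.
3. Capture with one tag, probe for the other, and calculate percent resistance as 100 × (signal after factor Xa) / (signal after mock digestion).
4. Compare that with three negatives: no ProcM, serine changed to alanine, and cysteine changed to alanine. Add a threonine version too. Once dehydrated, it is less likely than serine to cyclize spontaneously, so weaker but continuing protection argues that the enzyme closes the ring.
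5. If you still see only background, replace any remaining charged tags. If that fails, give ProcM a natural precursor and check by mass spectrometry for losses of 18 Da per dehydrated site. You will need fragmentation to establish rings, since forming them adds or removes no mass.
6. Assay again on phage, with the precursor attached by a linker to the C-terminus of pIII. That end remains in the cytoplasm with ProcM until assembly. Expect trouble from conventional Sec-exported N-terminal fusions, probably because export is too fast or excludes cyclized peptides.

Be aware that the HA advice comes from just one reporter design. Other sequence effects could matter as much as charge, there is no established charge cutoff, and it is unclear whether dehydration or closure is affected. If you need FLAG, try it farther from the ring and compare it directly with HA.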